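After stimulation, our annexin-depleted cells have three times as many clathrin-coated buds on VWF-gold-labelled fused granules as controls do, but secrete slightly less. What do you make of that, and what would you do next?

My best bet is that buds are maturing or pinching off more slowly, so they accumulate. Alternatively, fused granules may linger and collect more buds, or compensatory endocytosis may really be faster. The small secretion drop could be a separate effect on fusion or VWF expulsion, or a linked one, since retained VWF may stall retrieval.

1. If anti-VWF was present during stimulation, repeat both groups, labelling only after fixation. Antibody traps VWF and can exaggerate a mild release defect while barely affecting controls.
2. Score buds per membrane length and by shape, blinded. Excess shallow pits suggest delayed maturation, while constricted necks suggest delayed scission.
3. Image clathrin live with a granule marker. Longer bud lifetimes indicate stalling, whereas more frequent, normal events indicate increased retrieval. Failing that, fix at 2, 5, 10 and 20 minutes.
4. Measure surface P-selectin internalisation, with transferrin as a control for general endocytosis.
5. Normalise secretion to total VWF, and confirm both effects with a second siRNA or rescue.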